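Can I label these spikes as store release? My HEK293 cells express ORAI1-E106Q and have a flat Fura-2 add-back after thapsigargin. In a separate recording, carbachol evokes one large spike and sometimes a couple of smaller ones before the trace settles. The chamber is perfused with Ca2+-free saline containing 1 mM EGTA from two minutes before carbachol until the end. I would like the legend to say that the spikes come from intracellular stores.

Yes, that reading is right. Caution is needed when pore-mutant cells keep oscillating with Ca2+ in the bath, as HEK293 cells can. Influx too slight to show in a Fura-2 add-back may then be refilling the stores, and claiming complete block requires a zero-entry control.

Your carbachol recording was made in Ca2+-free saline with EGTA, so it already is a zero-entry condition. Any channels that escaped the mutant have essentially no Ca2+ to admit. Label the spikes as release from intracellular stores, and give the bath composition in the legend.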